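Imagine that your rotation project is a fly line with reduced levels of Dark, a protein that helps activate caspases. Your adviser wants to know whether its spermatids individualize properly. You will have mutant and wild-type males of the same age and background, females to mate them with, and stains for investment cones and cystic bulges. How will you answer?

Most of you would look for larvae, cones in register and fat bulges, and then say yes. Yet you can see all three when only about half the cysts are normal. We know that from one mutant, and we don't know how often it happens.

So put mature cysts from both genotypes under the electron microscope. Ask whether every spermatid has its own membrane. Then ask separately whether its cytoplasm was cleared. A clear excess of either failure over wild type means a defect. Until you've looked, tell your adviser only that the males breed and the cones look normal.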